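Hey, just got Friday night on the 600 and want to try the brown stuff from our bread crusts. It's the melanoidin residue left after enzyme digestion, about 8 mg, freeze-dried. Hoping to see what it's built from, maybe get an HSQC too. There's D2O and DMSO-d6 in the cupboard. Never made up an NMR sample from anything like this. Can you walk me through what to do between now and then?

Test solubility first, because digestion residues often barely dissolve. Today, sonicate about 0.5 mg in 0.1 mL of each solvent, leave overnight and centrifuge. Pale liquid over an unchanged pellet means you should save the rest for small-rotor solid-state carbon NMR.

If most dissolves, put the remainder in 0.5 mL of the better solvent on Thursday (my bet is DMSO-d6), warm to 40 °C, centrifuge and transfer the liquid. Get a quick proton spectrum beforehand: broad humps are promising, while only sharp lines suggest digestion leftovers.

On Friday, run a 128-scan proton, then an HSQC with 128 increments, 160 scans and a 1.5 s delay, about nine hours, ideally on a cryoprobe. It will describe only the dissolved fraction. Run an enzyme-only blank too, so you don't assign added protein to your crust. Loosely held crust compounds could also pass for melanoidin, so before assigning, run a diffusion (DOSY) spectrum and re-extract any pellet twice. Distrust peaks that diffuse much faster or wash out sooner than the humps.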